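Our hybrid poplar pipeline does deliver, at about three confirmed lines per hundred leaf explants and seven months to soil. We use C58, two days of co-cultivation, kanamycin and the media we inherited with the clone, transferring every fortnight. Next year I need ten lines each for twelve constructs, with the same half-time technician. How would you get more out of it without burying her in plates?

I'd spend one small experiment on raising the hit rate, and cut the handling at the same time. At 3%, your 120 lines need 4,000 explants, so reaching 6% would save her 2,000.

Use a GFP or intron-GUS vector and about 60 explants per treatment, split over two days. Compare your standard method with 100 to 200 µM acetosyringone (if you don't already use it), two days of preculture, and petioles or internodes in place of leaves, all from four- to six-week-old plantlets. Count stably expressing calli at four weeks, then check that the winner makes buds. If few form in any treatment, try EHA105 or AGL1. If plenty form but few make shoots, shorten the callus phase and try 0.05 to 0.5 µM TDZ, moving buds to low BAP to elongate.

For labour, keep fortnightly transfers for the first month, then try every three to four weeks in deep plates, provided the Agrobacterium stays suppressed. Discard dead explants, take at most two shoots from each survivor, and count them as one line. Root on 25 to 50 mg/L kanamycin, checking that this stops wild-type shoots, and PCR only those that root. If the constructs aren't built yet, add a fluorescent marker so she can drop escapes early. Hygromycin is worth testing if escapes are most of her workload.

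Start two constructs every three to four weeks, with the last in by May if you need soil-grown plants by December. Allow about 250 explants each at 6%, or 450 at your present rate, and stop transferring a construct once it has 13 or 14 independent positives. Keep a backup of each in vitro.

If the pilot gains nothing, keep your protocol with the leaner handling and get a student to pour media. Avoid starting all twelve together, because they will all need rooting and genotyping in the same month.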